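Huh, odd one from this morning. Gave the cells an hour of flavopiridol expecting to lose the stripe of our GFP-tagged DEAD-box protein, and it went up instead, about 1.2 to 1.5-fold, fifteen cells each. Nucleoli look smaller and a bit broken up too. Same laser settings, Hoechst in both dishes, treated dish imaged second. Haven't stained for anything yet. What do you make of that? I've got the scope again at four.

I suspect you've freed up more protein. Flavopiridol shuts down Pol II elongation and disrupts nucleoli, so a helicase normally held on RNA or in nucleoli becomes available to bind the track. The main rival is Hoechst: if the second dish sat in it longer, it may simply have taken more damage. A shifted nucleoplasmic baseline could also distort the ratio.

1. Before four, check this morning's pre-laser frames. Brighter nucleoplasm and dimmer nucleoli would support release. Remeasure the stripes with nucleoli excluded, looking at absolute gain as well as fold change.
2. Start flavopiridol around three, staggering dishes so each gets an hour. Give each an identical Hoechst pulse, and image the treated dish before the DMSO control.
3. If you have spare dishes, try flavopiridol plus 1 to 10 µM olaparib for an hour to test PARP dependence. An hour of actinomycin D alone, at about 50 ng/ml, tests whether nucleolar disruption is enough.
4. Fix at a matched time after firing and stain for gamma-H2AX to compare damage.

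If the increase disappears with matched Hoechst and reversed order, it was probably technical. If it holds, repeat on two more days and use FRAP to look for increased mobility. Either way, the stripe surviving suggests recruitment doesn't need ongoing elongation, provided EU labelling confirms the block.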